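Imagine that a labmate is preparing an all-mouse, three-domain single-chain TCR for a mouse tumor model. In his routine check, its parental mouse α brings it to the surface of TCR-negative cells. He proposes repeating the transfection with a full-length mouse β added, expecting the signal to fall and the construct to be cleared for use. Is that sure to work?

No. Omitting β can exaggerate mispairing, but the strong protection is known for human β competing for human α. Here the construct and α both have mouse constant domains, and mouse α can mispair heavily with a mouse construct even in primary human T cells. He should compare cells with and without mouse β, using a CDR3α-silenced construct plus parental α so that restored multimer binding reveals Vα replacement. Because competition can also conceal working hybrids, he should clear the construct only after testing binding and function in primary mouse T cells.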